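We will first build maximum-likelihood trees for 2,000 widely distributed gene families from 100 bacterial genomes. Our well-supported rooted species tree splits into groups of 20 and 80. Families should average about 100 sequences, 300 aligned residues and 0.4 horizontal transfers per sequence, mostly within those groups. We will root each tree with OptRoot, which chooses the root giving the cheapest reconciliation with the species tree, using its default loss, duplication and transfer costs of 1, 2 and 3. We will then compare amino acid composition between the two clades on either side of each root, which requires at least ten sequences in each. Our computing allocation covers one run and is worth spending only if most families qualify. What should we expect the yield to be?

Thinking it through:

If each gene tree inherited the species root, you would get about twenty sequences on one side and eighty on the other, comfortably above your cutoff. Uneven gene loss alone should not spoil that, since a widely distributed family would have to lose over half of the smaller group. Transfers within groups also leave the true split largely intact. The question is whether OptRoot will choose it.

Your gene trees will differ from the species tree through both transfer and reconstruction error. At 0.4 transfers per sequence, each has about forty transfers across roughly two hundred branches. In addition, 300 residues must resolve nearly a hundred internal branches, so some will be wrong, and reconciliation will charge for those errors as real events. Strong support for the species tree cannot remove this noise.

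Now consider the price of a wrong root. The entire twenty-genome group can be explained as one transfer out of the larger group, costing just three, in a reconciliation already costing around 120 or more. Moving the root further incurs penalties where the trees agree, but can be free or even cheaper where they conflict. A few deep errors or transfers between groups can therefore erase the true root's advantage, and OptRoot does not use branch lengths to restore it.

Wrong roots would be harmless to your yield if they stayed balanced. However, about half of all branches lead to single sequences, and most others cut off small clades. Typically only around a tenth to a fifth leave ten sequences on both sides, so a displaced root is likely to fail your requirement.

My forecast is a substantial risk that fewer than half of the 2,000 families qualify. I am moderately confident, though these figures cannot fix a percentage. Hold the allocation until you have run about fifty randomly chosen families on a workstation, and spend it only if a clear majority pass, including under their equally cheap alternative roots.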